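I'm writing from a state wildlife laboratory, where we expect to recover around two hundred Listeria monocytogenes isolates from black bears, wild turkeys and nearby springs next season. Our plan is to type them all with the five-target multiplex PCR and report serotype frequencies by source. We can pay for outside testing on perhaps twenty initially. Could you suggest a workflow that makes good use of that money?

Spend it on isolates showing only prs and LMOf2365_2059. This reads as 1/2b, yet 4b strains of ST782 and some 1/2a strains give the same bands, and such strains occur in US wildlife and water. Their markers and antigens disagree, so fresh colonies and repeat PCRs won't expose them. The share of 1/2b profiles they account for remains unsettled.

1. Log profiles separately from serotypes. Accept a 1/2b call outright only if independent typing shows an established 1/2b clone, such as ST5.
2. Choose your twenty from the other 1/2b profiles, covering bears, turkeys and springs.
3. Have single-colony cultures serotyped with both O and H antisera, beside known 1/2a, 1/2b and 4b controls. Repeat if the controls fail. Core-genome multilocus sequence typing against serotyped references also works.
4. If any comes back 4b or 1/2a, adopt that result and arrange to confirm the rest.
5. If none does, continue screening by PCR. A sample can miss uncommon clones, so report the untested ones as "1/2b PCR profile, serotype unconfirmed."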